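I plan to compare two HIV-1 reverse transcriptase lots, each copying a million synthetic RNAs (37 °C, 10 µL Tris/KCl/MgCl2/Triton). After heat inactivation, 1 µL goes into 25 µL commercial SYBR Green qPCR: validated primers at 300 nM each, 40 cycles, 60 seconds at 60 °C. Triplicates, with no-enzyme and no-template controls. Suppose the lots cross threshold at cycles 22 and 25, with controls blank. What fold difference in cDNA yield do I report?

We have a gap of three cycles, and the fold difference is the amplification factor per cycle raised to the third power. Perfect doubling gives us eight, so let's ask how far from doubling we are likely to be.

With validated primers at 300 nM, a commercial mix and a full minute at 60 °C, we expect roughly 90 to 100% efficiency. At 95% we get 7.4-fold, and at 90% we get 6.9-fold. To bring the answer down to fourfold, efficiency would have to fall to about 60%, which a validated assay should not do. Any shortfall shared by both samples affects the ratio only over the three cycles that separate them.

Could efficiency depend on input? We transfer a tenth of each reaction, so each well holds at most about 100,000 cDNAs. That is comfortably within the usual linear range, and cycles 22 and 25 are well clear of the noisy region where only a few copies are present. Primers and nucleotides are still in large excess at threshold, and the blank controls argue against meaningful background.

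We might also wonder whether carryover inhibits one sample more than the other, since reverse transcriptase can interfere with PCR. Here it has been heat inactivated, and the same mild buffer is diluted 25-fold in both cases. One lot would have to cause a delay of a whole cycle to shift our ratio twofold, and nothing here suggests that.

So we report that the lot crossing at cycle 22 yielded about eightfold more amplifiable cDNA than the lot crossing at 25, stating that we assumed near doubling. If we have the efficiency from the primer validation, we use (1 + E) cubed, with E as a fraction, which will probably give seven to eight.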